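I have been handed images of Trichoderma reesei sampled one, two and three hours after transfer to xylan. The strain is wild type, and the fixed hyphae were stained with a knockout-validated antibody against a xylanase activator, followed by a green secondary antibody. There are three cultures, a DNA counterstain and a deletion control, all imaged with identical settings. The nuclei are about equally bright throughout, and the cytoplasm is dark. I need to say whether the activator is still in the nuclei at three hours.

I should quantify the nuclear staining in the usual way and take it as evidence that the activator is still there.

Steady green nuclei would make me hesitate if they came from a GFP fusion. GFP can outlast a degraded partner, and in this fungus it appears to leave nuclei poorly, so even dark cytoplasm would offer no reassurance. I would then need a time-matched Western blot to separate full-length fusion from free GFP.

But this strain is wild type. The color comes from antibodies applied after fixation, which detect the activator itself. No fluorescent tag was present to accumulate while the cells were alive.

I will outline nuclei using the DNA channel, confirm that the pixels are unsaturated, and subtract the nuclear background measured in the deletion control. Then I will average within each culture and plot the three cultures against time, treating cultures as the replicates. If the numbers agree with the pictures, I will report that nuclear staining for the activator persists at a similar level through three hours.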